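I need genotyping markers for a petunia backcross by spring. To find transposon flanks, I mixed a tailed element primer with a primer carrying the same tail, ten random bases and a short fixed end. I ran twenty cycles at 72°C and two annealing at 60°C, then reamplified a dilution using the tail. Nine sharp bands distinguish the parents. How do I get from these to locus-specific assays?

Clone those nine now, expecting real insertion borders. Adding nested PCR because petunia is repetitive would probably gain little. After linear enrichment, a border needs one rare priming by the degenerate oligo, while unrelated DNA needs two, and your two cooler cycles offer little opportunity for that. Keep that number fixed.

This explanation is inferred, so repeat both rounds with each starting primer alone, expecting faint smears at most. Confirm that each clone continues through element sequence beyond the primer, then pair a new flank primer with your element primer for genotyping.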